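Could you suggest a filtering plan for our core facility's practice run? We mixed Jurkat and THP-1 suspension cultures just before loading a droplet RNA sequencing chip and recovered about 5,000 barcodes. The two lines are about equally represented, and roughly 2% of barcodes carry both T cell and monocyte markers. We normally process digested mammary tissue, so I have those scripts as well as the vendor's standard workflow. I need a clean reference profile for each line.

A quick rerun of tissue scripts could throw away hundreds of good cells if they assume a 20% doublet rate. That setting suits dissociated epithelia, where neighbors stay joined through digestion and sorting and estimates can reach about 30%. There, a mixed cluster needs testing against a synthetic blend of its parents.

Your lines grew apart in suspension and never shared junctions. Mixed barcodes should arise by chance co-encapsulation, so use the vendor's workflow.

First, remove empty droplets and damaged cells, then normalize and cluster. Look up the doublet rate for your chip and recovery. If it is about 4%, an equal mixture should give 2 × 0.5 × 0.5 × 0.04, or 2%, cross-line barcodes, which matches your description. Run DoubletFinder with the tabulated rate, pN = 0.25, and pK chosen by a sweep. Drop the flagged barcodes and the mixed cluster as ordinary doublets. Finally, average normalized expression within each line to make your references, and record how many barcodes each filter removed.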